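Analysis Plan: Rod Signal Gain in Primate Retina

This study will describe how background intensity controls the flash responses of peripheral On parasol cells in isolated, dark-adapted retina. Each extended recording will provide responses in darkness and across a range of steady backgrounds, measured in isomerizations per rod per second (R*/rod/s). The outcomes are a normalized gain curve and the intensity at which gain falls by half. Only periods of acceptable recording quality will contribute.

Darkness and backgrounds share one recording, so any dark block after the first background comes from tissue with an altered light history. Exposure appears to reduce the nonlinear suppression of weak dark responses, even when pigment loss is trivial. A criterion based on repeated darkness could therefore admit deteriorating cells and reject sound ones.

We will define dark gain solely from flashes of several strengths delivered before the tissue's first background. Quality will be assessed with fixed flashes at 0.05 R*/rod/s, presented directly afterward and following each test. Because this level is a convention rather than an established optimum, we will confirm linearity there.

Gain will equal the response minus its preflash baseline, divided by flash strength. Periods in which settled reference gain departs persistently from its first value, beyond trial-to-trial uncertainty, will be removed.

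We will fit gain against intensity I as G = Gmax/(1 + I/I0), estimating both parameters because darkness yields slightly submaximal gain. Curves will be shown relative to the reference and to initial dark gain at a stated flash strength.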